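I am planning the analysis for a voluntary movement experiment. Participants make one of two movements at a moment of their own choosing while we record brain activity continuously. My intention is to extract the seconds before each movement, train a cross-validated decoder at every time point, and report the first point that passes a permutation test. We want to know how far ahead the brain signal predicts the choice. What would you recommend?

Make your primary analysis a forecast that does not know when movement will occur. Extracting epochs around movements hides all the times a similar state passed without one. Since slow signals resemble their recent past, accuracy can climb for seconds even when forecasting is impossible. Your permutation test would still pass, as the extracted classes do differ.

Step through each wait at fixed intervals, using only preceding data. Label each sample with the eventual choice, and with which movement, if any, follows within several horizons. Leave test classes at their natural proportions, and avoid sorting samples by time left. Compare held-out log loss with and without the brain signal, separately for choice and timing. Report the horizons where the signal helps.

If you keep the original curve, give it a proper null. Cluster the activity, estimate transitions between clusters, and simulate them. Let an independent random gate trigger movements from choice-associated clusters at the observed rate, then rerun your decoder. A similar rise means that signal persistence could explain your onset.

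Support for this procedure is theoretical, and it needs ample data. Real prediction remains possible, and your forecast tests for it.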